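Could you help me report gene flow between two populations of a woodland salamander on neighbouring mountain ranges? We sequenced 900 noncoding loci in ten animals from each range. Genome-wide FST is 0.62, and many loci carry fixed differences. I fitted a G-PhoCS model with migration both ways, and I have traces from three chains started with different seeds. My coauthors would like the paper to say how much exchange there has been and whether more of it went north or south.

You should be able to read both answers from the posterior in the ordinary way. G-PhoCS has trouble with direction when gene flow exceeds roughly one effective migrant per generation, probably because populations that are nearly panmictic keep little record of where their lineages came from. With an FST of 0.62 and many fixed differences, your salamanders are far from that state. A migrant lineage will stand out against the local background.

1. Discard the burn-in and make your normal convergence checks. The traces should be stable, the effective sample sizes adequate, and the three posteriors overlapping.

2. Undo any scaling factors applied when the traces were printed, so that the parameters are in their actual mutation-scaled units.

3. For each retained sample, calculate Nm(south to north) = M(south to north) × θ(north) / 4. M is the mutation-scaled migration rate, and θ is the mutation-scaled size of the receiving population. For southward flow, use the opposite rate and θ(south).

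4. Tabulate the median and 95% credible interval for each direction in each chain. Given this much differentiation, expect values well below 1.

5. To answer your coauthors, subtract southward Nm from northward Nm within each sample and summarise that difference. If its interval excludes zero, name the direction that received more migrants. If it includes zero, say that neither direction clearly predominates.

6. Write up the agreeing estimates with their directions and intervals, explaining that they are long-term averages under the fitted model. Where a posterior piles up against zero, give its upper bound and say that migration in that direction may be absent.

There is no call here for a special simulation exercise on false asymmetry, or for withholding direction. Once the routine checks pass, go ahead and draft the results.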